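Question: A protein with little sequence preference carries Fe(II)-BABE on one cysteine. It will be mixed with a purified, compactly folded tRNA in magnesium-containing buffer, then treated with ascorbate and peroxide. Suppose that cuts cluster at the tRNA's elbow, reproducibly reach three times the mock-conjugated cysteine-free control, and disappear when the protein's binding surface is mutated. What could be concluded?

Model answer: A protein that reads sequence loosely is being probed without competitors, which can let it bind and report from many irrelevant places. That difficulty arises when the target offers long, open stretches of weak sites. Naked pre-mRNA does, and there about 9% nuclear extract with tenfold excess conjugate can clarify the map, probably because extract proteins occupy those stretches.

This RNA, however, is a compactly folded tRNA, with most of its bases paired or packed into its core. Probing with purified components works for structured RNAs, and no extract is called for.

The result can be read in the ordinary way. Threefold enhancement is strong cleavage, and its loss in the mutant shows that it depends on binding. The labelled residue lies near the elbow in the complex.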